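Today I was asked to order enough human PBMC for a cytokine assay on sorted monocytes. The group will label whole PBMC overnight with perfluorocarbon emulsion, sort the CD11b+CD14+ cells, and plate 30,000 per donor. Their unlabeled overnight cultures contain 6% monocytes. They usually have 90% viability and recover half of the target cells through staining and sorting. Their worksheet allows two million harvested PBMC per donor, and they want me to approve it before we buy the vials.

I should budget about 22 million harvested, labeled PBMC per donor and pilot before placing the full order. The worksheet assumes that 6% survives labeling, whereas I should count on only 5–12% of that frequency. Using the bottom of the range, I get 30,000 / (0.06 × 0.05 × 0.90 × 0.50), or 22.2 million. Their two million might deliver just 2,700 monocytes. I must add our usual thawing and culture losses when converting this to vials.

I cannot take comfort from good viability, low-attachment flasks or scraping, since the drop can occur with all three.

My multiplier has little evidence behind it. I will split several donors into labeled and unlabeled cultures and order using a factor just below the worst frequency ratio. I will also compare absolute monocyte yields, stain a cold EDTA rinse of each flask, and use CD33 with HLA-DR to look for CD14-dim cells.

Buying more cells will fill the wells, but if most monocytes miss the sort, the cytokine results may describe an unusual subset. The group needs to hear that.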